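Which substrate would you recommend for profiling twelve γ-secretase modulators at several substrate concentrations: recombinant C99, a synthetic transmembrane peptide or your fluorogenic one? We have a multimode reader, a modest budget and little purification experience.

I'd use recombinant C99, bought or obtained from a collaborator as one batch. Modulators shift Aβ product lengths, so measure Aβ42 and Aβ40 by ELISA, ideally with Aβ38.

- A synthetic transmembrane peptide is better if you can't source C99 and have mass spectrometry access to resolve its products.
- The fluorogenic substrate suits a cheap inhibition counterscreen, but it reports total cleavage and can miss modulation.

To save plates, first test all twelve at six doses with about 1 µM C99. Then repeat each near its Aβ42 IC50 at roughly 0.25, 1 and 3 µM substrate. Hold DMSO constant at 1% or less, and include a known modulator such as E2012. Run a C99-only well first, since uncleaved substrate can interfere with the ELISA.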